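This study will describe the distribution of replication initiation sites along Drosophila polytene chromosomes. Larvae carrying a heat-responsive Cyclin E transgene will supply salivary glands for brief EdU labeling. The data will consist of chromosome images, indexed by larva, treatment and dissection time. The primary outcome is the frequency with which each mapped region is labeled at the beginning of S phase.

The primary analysis will use larvae approaching pupation, when natural replication is scarce, that were held at 35 °C for 30 minutes and dissected 70–90 minutes afterward. We will avoid the standard 37 °C because it postpones and disperses entry, probably through unequal recovery from transcriptional arrest, and would cause later sites to be counted as initiation sites. Since full labeling does not demonstrate synchrony, nuclei will also be classified by pattern. Timing may vary by stock, so sampling every ten minutes from 60 to 100, with unshocked controls, will identify the earliest point at which nearly all patterns are early.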